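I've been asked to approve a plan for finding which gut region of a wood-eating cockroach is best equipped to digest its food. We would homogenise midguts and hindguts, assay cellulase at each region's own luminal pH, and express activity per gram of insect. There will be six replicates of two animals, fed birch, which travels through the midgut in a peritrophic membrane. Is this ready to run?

Most people would worry about one buffer favouring one region, but each gets its own pH. What bothers me is that we would recover a whole structure and attribute its activity to one part. Things that are collected together needn't have been in contact. The chaperone Hsp70, purified with stalled ribosomes, is easily assigned to the emerging protein chain, yet it can be holding a ribosomal protein, probably one exposed by washing.

Likewise, cellulase recovered with the birch might belong to the epithelium, across the membrane from it. We could then name the midgut wrongly as the main site. That is only a suspicion for cockroaches: midgut cellulase is mostly in the wall in one beetle, but mostly luminal in at least one termite.

I'll ask for contents and walls to be assayed separately. We should slit each segment and the membrane in cold buffer, rinse out every particle without scraping, and disrupt the fractions afterwards, assaying detergent extracts of the pellets too. The fractions should add up to roughly the activity of intact segments from spare animals. Unless the luminal shares prove similar between regions, only the contents should decide the ranking.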